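When you use one laboratory strain to predict gene expression in a clonal lineage, or as an RT-qPCR calibrator, it is natural to choose one that transforms easily and assume it is typical. In group B Streptococcus clonal complex 17 (CC17), the easily transformed strain BM110 is an expression outlier. It has less nanR (GBSCOH1_0041) mRNA than the CC17 strain COH1 in exponential and stationary Todd-Hewitt broth cultures.

About 90% of CC17 isolates, including COH1, carry the restriction-modification system SagCOH1II. BM110 lacks it and expresses nanR like a COH1 mutant with the system deleted. CC17 carriers have more nanR mRNA than noncarriers, including other lineages, and transform roughly a thousand times less efficiently with plasmid from E. coli.

SagCOH1II causes both traits. It blocks incoming plasmid DNA that lacks its methylation, and it raises nanR mRNA by methylating a site just upstream of the start codon. Losing it therefore makes a strain both easy to transform and low in nanR.

The effect is narrow in unsupplemented broth, where deleting SagCOH1II changes only nanR and a gene in the system's own operon. Other genes with a recognition site in their promoters are unchanged, and a second system, SagCOH1I, methylates DNA without affecting transcription or transformation. However, growth in medium alone can hide downstream effects. With 2 mM sialic acid, the SagCOH1II deletion mutant grows less than COH1 in broth and expresses less nanE during infection of VK2 vaginal epithelial cells, although neither trait differs in medium alone. The mutant also persists less well in the mouse vagina, but adheres to and invades VK2 cells normally.

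Whether easily transformed references are also outliers in other lineages or species isn't established, so don't assume that they are typical. When your reference and isolates share the same active systems, this bias is unlikely and a single reference remains reasonable.

Screen the reference and test isolates for SagCOH1II by PCR or assembly search, with COH1 as a positive control. To confirm methylation, digest genomic DNA for 1 h at 37°C with Cfr13I, which cuts BM110 DNA but not DNA methylated by SagCOH1II. If carriage differs, measure your gene against gyrA at matched OD600 under the conditions you care about, and compare carriers with noncarriers.

Expect most CC17 isolates to show higher nanR expression than BM110. Do not treat its level as the CC17 baseline, and make a carrier such as COH1 your first choice to represent the lineage.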